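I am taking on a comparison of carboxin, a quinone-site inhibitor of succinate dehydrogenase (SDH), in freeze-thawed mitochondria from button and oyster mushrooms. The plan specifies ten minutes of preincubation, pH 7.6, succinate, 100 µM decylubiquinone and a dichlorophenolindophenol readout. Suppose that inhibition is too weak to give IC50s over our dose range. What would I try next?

One of my reagents binds where the inhibitor does. With a fixed number of berths, an abundant occupant makes the other look ineffective. That is probably why enzymes anchored together on yeast fat droplets can deliver less than one anchored alone. I suspect that decylubiquinone would be excluding carboxin, making sensitive mushrooms seem tolerant.

I would therefore leave out the quinone and measure succinate:cytochrome c reductase at 550 nm, with 10 mM succinate, 50 µM cytochrome c, cyanide and rotenone, matching the preparations for uninhibited SDH activity. If I am right, restoring 80 µM decylubiquinone should reduce percent inhibition. Finally, provided these membranes oxidize it, I would titrate with 20 mM glycerol-3-phosphate as substrate. A far higher IC50 would point to SDH, while a similar one would implicate complex III.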